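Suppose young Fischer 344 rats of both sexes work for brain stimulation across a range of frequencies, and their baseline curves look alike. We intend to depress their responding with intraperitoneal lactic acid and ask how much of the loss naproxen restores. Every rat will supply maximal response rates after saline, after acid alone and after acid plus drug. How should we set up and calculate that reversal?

Call the three rates S, A and D. Acid removes S − A and the drug restores D − A, so

fractional reversal = (D − A) / (S − A).

This first requires a denominator well above noise. In this strain, 1.8% acid provides one in females but not males, making the male ratio meaningless. Males do slow at 5.4%.

It also requires that the rat's underlying rate stay constant across test days. Limited evidence suggests that 5.4% can depress females for weeks, so avoid it in them. Dividing by each day's baseline would merely conceal that loss.

Concentration must therefore be chosen by its effect, and chosen locally, because results differ between labs. Give a few stable rats of each sex saline, 0.9% and 1.8% at 1 ml/kg on separate days, adding small increments only if necessary. Require return to the original baseline before every injection.

If one concentration makes S − A similar, partial and reversible in both sexes, share it. Otherwise, try one per sex with matching drops, and calculate naproxen's reversal separately for each.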